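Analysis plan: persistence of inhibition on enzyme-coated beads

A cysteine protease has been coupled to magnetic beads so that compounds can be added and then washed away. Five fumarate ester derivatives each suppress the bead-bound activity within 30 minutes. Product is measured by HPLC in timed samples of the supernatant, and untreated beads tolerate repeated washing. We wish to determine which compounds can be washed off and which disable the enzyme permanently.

The primary comparison will be recovery after 1 hour versus 12 hours of exposure. Washing, like dilution, reveals only what stays inhibited. A mild electrophile may occupy nearly all the enzyme within minutes while needing hours to bond permanently, so washing as soon as activity vanishes could make an inactivator appear reversible.

1. Separate, equal portions of beads will receive at least a fivefold excess of compound, at a concentration that fully suppresses activity, for each duration.
2. Vehicle, a known reversible inhibitor and a known irreversible inhibitor will undergo the same exposures and washes. Fresh beads will not serve as the reference, because spontaneous activity loss would then be scored as inactivation.
3. Washes will lower free compound at least 100-fold. We will then add substrate at about five times Km and sample repeatedly. The reversible reference must recover for the wash to be accepted.
4. Curved product traces will be fitted to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, with initial rate vᵢ, final rate vₛ and recovery rate constant k. Recovery, R, will be vₛ divided by the rate of equally aged vehicle beads.
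5. A compound will be classed as reversible over the tested period only if R is substantial and steady. Negligible R after both exposures will mean irreversible on that timescale, and a decline towards zero will provisionally mean slow irreversible inactivation. A compound that recovers at 1 hour but lacks a valid long exposure will remain unclassified.
6. Where the decline is unfinished, we will choose further exposures from the slope of ln R against exposure time, assuming first-order loss.
7. Because tight reversible binding can also resist washing, low values will prompt a check for upward curvature and native mass spectrometry of treated soluble enzyme, cleared of free compound, at high collision energy.

The 12-hour exposure is not established for this enzyme, so we will verify enzyme and compound stability first. Every classification will state its exposure times.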